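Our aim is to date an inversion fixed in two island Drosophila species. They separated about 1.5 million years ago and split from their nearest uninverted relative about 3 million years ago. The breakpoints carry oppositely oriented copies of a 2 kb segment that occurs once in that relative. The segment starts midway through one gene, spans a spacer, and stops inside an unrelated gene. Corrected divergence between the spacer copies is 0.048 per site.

A hasty date comes out too old when an inversion has separated existing tandem duplicates, which neither parsimony nor a single-copy outgroup excludes. Complete genes at both ends would raise that concern and make divergence only an approximate maximum. Here, the repeat is an arbitrary stretch of spacer and truncated genes, as expected when repair of staggered breaks duplicates and inverts together. We will therefore use the usual clock, T = K/(2r). With r = 0.011 per site per million years, this gives about 2.2 million years, within the species interval. We will report that as the inversion's age, with its uncertainty.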